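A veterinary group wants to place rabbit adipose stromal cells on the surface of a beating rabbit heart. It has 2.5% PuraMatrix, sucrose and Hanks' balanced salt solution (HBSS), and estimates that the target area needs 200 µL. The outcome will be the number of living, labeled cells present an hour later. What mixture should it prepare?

The final count equals cells applied × fraction retained × fraction of those alive, so the recipe must protect both fractions.

Neutralizing the acidic peptide seems likely to improve survival. However, NaOH lowers it, probably through the dense clumps that form. Breaking these up by sonication recovers survival but drives retention toward zero, even when the material clings to glass. Untreated peptide instead gels gradually on meeting salt, probably completing its network on the heart. It follows that base should be omitted and HBSS should start gelation at application. Several stromal cell types tolerate the resulting pH of 4–5 for an hour.

Concentration remains to be chosen. Retention suffers below 0.8%, and survival suffers from 1.2%, so use 0.8–1.0%. At 0.9%, stock volume is 200 × 0.9 ÷ 2.5 = 72 µL. Thin the stock by sonication, bring that volume to 100 µL containing about 10% sucrose, and blend with 100 µL of cells in HBSS.

Both fractions need confirming for rabbit cells. Stain for death against saline at 10 and 60 minutes, and measure retention an hour after closing the chest.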